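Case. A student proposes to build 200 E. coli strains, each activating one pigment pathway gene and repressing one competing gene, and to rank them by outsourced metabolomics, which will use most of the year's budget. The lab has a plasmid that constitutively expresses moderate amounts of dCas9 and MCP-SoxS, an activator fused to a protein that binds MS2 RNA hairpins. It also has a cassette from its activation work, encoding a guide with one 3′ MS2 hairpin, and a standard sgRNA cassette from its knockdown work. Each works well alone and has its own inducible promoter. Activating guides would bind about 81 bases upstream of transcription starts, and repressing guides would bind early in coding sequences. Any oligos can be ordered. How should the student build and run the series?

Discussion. The easy route is to combine the two existing cassettes, since each already works. What needs examining is whether a strain's pigment level would then reflect the two chosen genes.

Recruitment of the activator to the wrong site is not a concern with that arrangement, because the standard sgRNA has no MS2 hairpin. The target positions are also sensible. Activation is sensitive to spacing and promoter, but about 81 bases upstream is within the known useful window for SoxS, and early coding sequence suits repression.

The shared dCas9 is more troubling. Its supply is moderate, and neither guide had a competitor when tested alone. A 3′ extension can reduce a guide's stability or loading, so the standard sgRNA may take most of the protein. That asymmetry is an expectation from guide behaviour, not something your results establish, and other labs' findings on it are mixed. If it occurs, inducing repression would weaken activation. Low pigment would look like an unhelpful gene pair when the pathway gene had simply never been activated, and metabolomics could not tell those apart.

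Separate inducible promoters allow some balancing, but lowering the stronger competitor may sacrifice repression and leave a narrow operating range. Raising dCas9 risks toxicity. A more direct remedy is to give both guides the same scaffold, so that they compete on similar terms. A hairpin-bearing guide inside a coding sequence should still block polymerase, while the SoxS it recruits should do little without a suitably placed promoter. It will take up some MCP-SoxS, so the arrangement needs a brief trial.

I would have the student order the repressing spacers for the MS2 scaffold too, keeping the two inducible promoters. Before building the series, measure both target transcripts in a few representative pairs, inducing each guide alone and then both together. I think it likely, though not certain, that both effects will hold at a common induction setting. Once they do, build all 200 strains in that format, grow replicate cultures at that setting, and send them for metabolomics.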